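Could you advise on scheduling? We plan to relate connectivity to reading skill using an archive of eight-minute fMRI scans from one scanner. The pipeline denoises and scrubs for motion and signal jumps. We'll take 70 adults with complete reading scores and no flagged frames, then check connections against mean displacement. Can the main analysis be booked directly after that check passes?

Site differences would normally come up first, but you have one scanner.

I paused instead at a removal step preceding a quality summary, since what remains can misrepresent the original. A seawater filter, for instance, lets the smallest microbes escape and skews the community collected. Scrubbing can similarly hide bad movements, leaving connectivity that passes against mean displacement but varies with frames lost.

That needs some participants to lose frames. Yours have none flagged, so each has a scrubbed count of zero and retains everything. Their mean displacement describes the entire scan.

Book it as planned. Compare the displacement correlations with their permutation null, and proceed once overlap exceeds 95%.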